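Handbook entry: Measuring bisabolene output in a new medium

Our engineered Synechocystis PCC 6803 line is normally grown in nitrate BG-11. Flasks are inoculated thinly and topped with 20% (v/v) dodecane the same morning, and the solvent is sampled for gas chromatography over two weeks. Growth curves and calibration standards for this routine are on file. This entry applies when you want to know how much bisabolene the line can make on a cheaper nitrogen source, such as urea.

The bisabolene you collect depends on how well cells grow beneath the solvent, and that can change with the medium. In Cyanothece PCC 7425, dodecane is nearly harmless on nitrate but inhibits dilute urea cultures. That evidence covers only one strain, so check ours before reusing the routine.

1. Prepare urea and nitrate cultures, matching each 1 mM urea with 2 mM nitrate, because urea carries two nitrogen atoms. Wash the inoculum twice in nitrate-free medium to prevent carryover.
2. In each medium, run triplicates with dodecane added immediately, at 72 hours, or never. Waiting probably sacrifices little product, whereas stunted early growth reduces later output.
3. Divide each overlaid culture's growth by that of its solvent-free control. Ratios clearly below one reveal inhibition beyond any effect of the medium alone.
4. Multiply overlay concentration by remaining overlay volume, add product withdrawn in samples, and divide by culture volume. Adopt the timing with the highest titer, since per-cell figures can conceal lost growth.
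5. If inhibition persists, try waiting longer or inoculating more densely. If immediate addition leaves growth intact, keep it.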